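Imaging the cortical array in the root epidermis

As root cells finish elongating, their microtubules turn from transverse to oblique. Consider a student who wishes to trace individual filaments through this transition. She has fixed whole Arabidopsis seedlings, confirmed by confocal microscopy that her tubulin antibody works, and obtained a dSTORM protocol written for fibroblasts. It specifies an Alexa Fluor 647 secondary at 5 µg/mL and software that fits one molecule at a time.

That concentration can prevent reconstruction in roots. Cell walls force deeper illumination, which excites out-of-focus dye, and heavily labeled bundles produce overlapping blinks. Keep the primary near 1 µg/mL and test the secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL. Select the best localization precision compatible with continuous filaments, expecting it around 0.04-0.1 µg/mL. Dilute further if haze persists, but stop before filaments fragment. Confocal brightness cannot make this choice. Because evidence is limited and experience differs among laboratories, verify the range for each tissue and conjugate.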